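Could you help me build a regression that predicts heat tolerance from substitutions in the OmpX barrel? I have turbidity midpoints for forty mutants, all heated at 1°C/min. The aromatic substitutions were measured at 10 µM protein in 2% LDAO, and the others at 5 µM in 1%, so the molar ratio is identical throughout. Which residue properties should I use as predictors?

Fix the measurements first, or your model may credit aromatic residues for a detergent effect. Doubling both concentrations can raise the midpoint: extra detergent apparently outweighs extra protein, even when micelles are plentiful.

Test this on wild type, since generality is uncertain. Scan 5–25 µM protein in 1% LDAO, and separately 2.5–20 µM at your existing ratio. These series can slope in opposite directions. Then remeasure the aromatic mutants at 5 µM, 1% and 1°C/min before choosing predictors, because the wild-type shift may not apply to every mutant.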